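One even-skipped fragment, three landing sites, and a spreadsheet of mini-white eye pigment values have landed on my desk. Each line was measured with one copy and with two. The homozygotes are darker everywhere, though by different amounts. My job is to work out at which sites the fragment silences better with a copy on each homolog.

Those differences might belong to the reporter itself. Mini-white can roughly double at one site and climb far higher at another, so even darker homozygotes may conceal pairing-sensitive silencing. I can't predict those baselines, which means I need an empty reporter at each of the three sites. Using flies of matching age and sex, I'll calculate (test heterozygote / test homozygote) / (empty heterozygote / empty homozygote) separately for each location. Wherever that clearly exceeds 1, allowing for error in all four readings, I can call the silencing pairing-sensitive.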